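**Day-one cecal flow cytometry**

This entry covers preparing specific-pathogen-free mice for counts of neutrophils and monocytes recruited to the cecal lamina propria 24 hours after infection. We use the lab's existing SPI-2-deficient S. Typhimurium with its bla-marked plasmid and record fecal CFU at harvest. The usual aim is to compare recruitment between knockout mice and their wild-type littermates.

1. Verify ampicillin resistance, because leftover drug could suppress sensitive bacteria.
2. Gavage all mice once with 20 mg ampicillin sodium salt in 50 µL sterile water. Streptomycin leaves different commensals and can give dense colonization with little early colitis, despite intact SPI-1.
3. Allow 24 hours for microbiota depletion, then give 5 × 10^7 CFU orally.
4. Confirm that fecal lipocalin-2 climbs from a low baseline to well above 200 ng/g in controls, because CFU cannot establish inflammation.
5. Pilot each colony with cecal histology, since the supporting evidence is limited.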